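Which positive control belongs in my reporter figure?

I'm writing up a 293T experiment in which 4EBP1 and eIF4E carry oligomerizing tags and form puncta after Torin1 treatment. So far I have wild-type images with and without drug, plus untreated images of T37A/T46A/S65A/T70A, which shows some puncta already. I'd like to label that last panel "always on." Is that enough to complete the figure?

Puncta from that mutant can still increase when mTORC1 is inhibited, apparently because regulation extends beyond those four residues. Seeing some in untreated cells therefore doesn't justify your label. For constitutive puncta, mutate all the other 4EBP1 serines and threonines to alanine as well, or try the less studied replacement of RAIP residues 13–16 with alanines. Other groups' results vary, so verify yours in equally bright cells with and without Torin1. Begin at 50 nM for 12 hours, adjusting until wild type responds. Write "always on" only if both conditions score equally high.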